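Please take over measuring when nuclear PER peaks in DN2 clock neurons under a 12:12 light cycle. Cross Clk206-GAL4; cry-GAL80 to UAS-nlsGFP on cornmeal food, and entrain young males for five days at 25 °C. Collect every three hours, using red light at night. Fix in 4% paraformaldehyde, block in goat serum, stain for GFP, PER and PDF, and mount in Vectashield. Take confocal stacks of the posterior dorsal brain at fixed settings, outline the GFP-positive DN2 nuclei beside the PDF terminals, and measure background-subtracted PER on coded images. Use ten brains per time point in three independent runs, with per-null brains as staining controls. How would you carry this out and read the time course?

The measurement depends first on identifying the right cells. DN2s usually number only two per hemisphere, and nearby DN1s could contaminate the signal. I would not count on cry-GAL80 alone to exclude them, because repression can succeed in one cell group and fail in another. So where would unwanted label appear? Among the CRY-positive cells in this driver, the DN1as have anterior cell bodies and the s-LNvs have ventral ones. Their fibres run close to the DN2s, which would be a real problem for mapping projections. This plan measures only nuclei, in posterior stacks, beside the PDF terminals, so position separates the DN2s even if both groups remain bright.

Could selection or lighting distort the curve instead? GFP marks the nuclei even at the PER trough, so dim cells will not be missed, and brief red light just before fixation gives PER little chance to change. Coded images and per-null controls cover scoring bias and nonspecific staining.

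I would go ahead as planned, averaging nuclei within each brain and plotting those values against zeitgeber time for each run. A maximum that recurs across the three runs can be read as the DN2 nuclear PER peak, reported as a window of about three hours.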